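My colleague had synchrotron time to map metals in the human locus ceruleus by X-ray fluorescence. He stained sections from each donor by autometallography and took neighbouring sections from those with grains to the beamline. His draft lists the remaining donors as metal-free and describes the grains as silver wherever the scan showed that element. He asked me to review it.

X-ray fluorescence comes from atoms in any compound, while autometallographic grains grow only on reactive inorganic deposits. His unstained donors could therefore hold metal, however sensitive the stain. Sparse evidence from laser ablation suggests allowing for half or more, mostly with silver, but he must check that at the beamline.

He should scan and stain everyone, since scans can also miss small deposits, and label double negatives "undetected". His silver assignment needs a further section, pretreated with potassium cyanide under proper safeguards and then stained. Only if the grains disappear is silver supported.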